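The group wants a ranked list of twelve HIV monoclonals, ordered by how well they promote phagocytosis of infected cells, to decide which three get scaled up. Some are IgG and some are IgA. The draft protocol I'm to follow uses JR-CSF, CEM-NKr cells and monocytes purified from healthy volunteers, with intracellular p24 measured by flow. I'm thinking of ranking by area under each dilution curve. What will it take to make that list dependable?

An area under the curve only means something if the assay can detect uptake. Infected CEM-NKr cells can leave primary monocytes at background even with an active antibody, whereas infected primary CD4+ T cells give a clear response. I might be putting noise in order and scaling up the wrong three.

Other groups' results are mixed, so I'll see what happens in our hands. Both infected targets will meet the same monocytes, with an IgA of known activity, an irrelevant IgA and no antibody. Any target that lifts the active IgA above background qualifies. If neither does, I'll look at binding and CD89 before going on. Without that trial run, my choice is primary CD4+ T cells.

For the panel, I'll start at 0.05–1 µg/mL, with 30,000 targets and 90,000 labeled monocytes together for three hours at 37°C. I'll gate p24 on wells lacking antibody and subtract each isotype's irrelevant control. Then I'll calculate the areas from those corrected curves and recommend the top three.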